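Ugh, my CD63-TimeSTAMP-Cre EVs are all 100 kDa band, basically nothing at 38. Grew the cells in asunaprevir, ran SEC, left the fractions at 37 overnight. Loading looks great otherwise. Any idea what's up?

My bet is the asunaprevir in the culture. EVs made with it tend to stay uncleaved despite washing and days at 37 °C. Retained drug may contribute, but the cause is uncertain. You shouldn't need it anyway, because cleavage appears slow enough for some fusion to load first.

1. Make a new batch without drug and harvest at about 48 hours. Skip the overnight incubation, since the cleaved fraction is essentially fixed once EVs are isolated.
2. Blot lysates and equal particle numbers, with your current prep as the uncleaved reference. Total loading may fall, so judge by free Cre per particle. Confirm it's inside using proteinase K with and without detergent.
3. Free Cre in the drug-free lysate means the construct works. If it's still all fusion, sequence NS3 and its cleavage sites. If cleavage is just sluggish, check whether you have the slower T54A protease variant. Reverting it may help, but could cost loading.

If free Cre stays low, try a DnaB mini-intein linker (C1A, S155D), which needs no drug and can give more free cargo.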